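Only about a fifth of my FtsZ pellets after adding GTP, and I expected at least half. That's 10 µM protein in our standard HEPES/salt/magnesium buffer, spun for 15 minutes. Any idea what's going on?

Most likely your FtsZ is polymerizing but not pelleting. Assuming it's the E. coli protein near pH 7.5, it forms mainly short, single protofilaments that sediment poorly, so a fifth is plausible even for a healthy prep. I'd consider the causes in this order:

1. The filaments are too small for the spin. Use about 250,000 to 350,000 g for 10 minutes at 25 °C, since a microfuge only brings down large bundles. Adding 10 mM CaCl2 bundles the filaments, and 50 mM MES pH 6.5, 50 mM KCl and 10 mM MgCl2 usually improves recovery too.

2. The GTP is running out. At 10 µM, FtsZ can use much of a 1 mM supply over the incubation and spin, and the resulting GDP promotes disassembly. Add fresh, neutralized GTP last, at 2 to 4 mM, and spin within two minutes in a prewarmed rotor.

3. The salt is wrong. If yours is NaCl, switch to KCl, because potassium supports assembly much better.

4. There is less active protein than you think. E. coli FtsZ has no tryptophan and carries bound nucleotide, which makes A280 unreliable. Preclear the stock, measure it by BCA, and remove any tag if you can.

You can separate the main possibilities in one spin. Run your current reaction beside one with 4 mM GTP, one with calcium, and one in the MES buffer, each with a GDP control to reveal aggregation. Rescue by extra GTP points to depletion, while rescue only by calcium or MES points to filament size or buffer. Take off the supernatants immediately, since the nearly invisible pellets redissolve, and load equivalent fractions.

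If nothing helps, try 90° light scattering or negative stain, and make a fresh prep if neither shows a response to GTP. If you're testing a bundling partner, leave calcium out of the real assay, where your low baseline will be an advantage.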